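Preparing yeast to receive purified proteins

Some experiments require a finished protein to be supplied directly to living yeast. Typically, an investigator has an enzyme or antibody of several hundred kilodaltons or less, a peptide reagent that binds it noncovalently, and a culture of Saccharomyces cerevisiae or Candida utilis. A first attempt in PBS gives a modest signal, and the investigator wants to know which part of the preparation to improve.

An experienced eye goes straight to the PBS, because suspension buffer strongly influences delivery by the peptide Xfect. Beginners tend to blame the wall instead. Yet even tetrameric β-galactosidase enters intact cells of these species about as well as spheroplasts, by a route still unknown. Removing the wall costs time and weakens the cells.

Use intact, early-log cells grown in YPD to an OD600 below 1. Wash them into 10 mM MES, pH 6.0, with no added salt, at about 4 × 10⁷ per mL. Let 4–5 µg of β-galactosidase or antibody associate with Xfect for 30 minutes at room temperature, titrating the amount for other proteins. Combine with the cells for an hour at 20–37°C, then rinse in PBS. In C. utilis, expect roughly double to triple the activity obtained by the ordinary PBS procedure.

Few strains have been examined, so compare both buffers at early and mid-log phase before settling on conditions. Remove surface cargo with trypsin before measuring uptake, and include a sample without peptide. Finally, confirm that the protein works in its intended compartment, since internalized cargo may remain in endosomes.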